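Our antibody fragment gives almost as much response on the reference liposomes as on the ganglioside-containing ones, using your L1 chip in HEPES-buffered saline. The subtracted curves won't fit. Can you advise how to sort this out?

Most likely the fragment is sticking to exposed lipophilic anchors on the L1 surface. Load both liposomes to a plateau at similar levels (try 0.5 to 1 mM lipid at 2 to 5 µL/min), then inject 0.1 mg/mL BSA. More than about 100 RU suggests gaps, so load more and block with BSA.

If coverage is good, the fragment may bind the bilayer or be aggregated. Try 300 mM NaCl, since a falling reference response points to electrostatics, and omit any unnecessary anionic lipid. Use freshly size-excluded monomer, especially if dissociation is slow and incomplete. Keep buffers detergent-free.

Also confirm that the ganglioside is accessible with a known binder, such as cholera toxin B for GM1. If that works but the difference stays small, binding is probably weak, so raise the ganglioside to 5 to 10 mol% and fit steady-state responses.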